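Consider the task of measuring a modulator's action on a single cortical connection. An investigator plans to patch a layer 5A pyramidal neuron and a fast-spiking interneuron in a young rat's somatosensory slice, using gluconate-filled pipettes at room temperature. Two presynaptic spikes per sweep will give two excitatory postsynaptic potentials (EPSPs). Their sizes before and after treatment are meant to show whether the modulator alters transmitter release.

A quick before-and-after comparison would credit the modulator with changes that occur without it. At this rat synapse, untreated EPSPs approach double their starting size over 20–30 minutes and then level off. Failures become rarer and the paired-pulse ratio, the second EPSP divided by the first, falls, because the recorded pyramidal cell releases more transmitter.

Establish the time course in about five untreated pairs, giving two spikes at 10 Hz every 7–10 seconds for 50 minutes from presynaptic break-in. Exclude any with access resistance changes above 15%. Where responses grow, precede each treatment with 30 minutes of stimulation and then 50–100 demonstrably flat baseline sweeps. Match recording times and stimulation across groups.

A student may ask, "Does anyone actually know why the cell starts releasing more?" The mechanism is unsettled. The pipette might remove something that restrains release, or repeated firing might strengthen it. In either case, the plateau represents an altered synapse. Describe initial properties from the first ten minutes, and test the modulator on the plateau.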